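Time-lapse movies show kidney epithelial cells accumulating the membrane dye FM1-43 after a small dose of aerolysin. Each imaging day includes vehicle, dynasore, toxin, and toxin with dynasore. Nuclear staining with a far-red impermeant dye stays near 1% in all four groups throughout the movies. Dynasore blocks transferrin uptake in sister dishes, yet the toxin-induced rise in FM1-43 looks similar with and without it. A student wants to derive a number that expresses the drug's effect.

Begin with what produces the fluorescence. A field's brightness depends on its cell content, staining and illumination, which together give a scale factor k. It changes over time through basal uptake and bleaching, described by B(t), and through toxin stimulation, described by S(t). With both functions starting at one, F(t) = k × B(t) × S(t).

This description would be incomplete if drug and pore former together injured cells that tolerated each separately. Leakage or repair could then add signal and hide inhibition, and lower toxin doses would be needed. Here nuclear staining is equally low in every group, including the combination, over the whole recording. No extra injury term is needed, and the existing dose is suitable.

The calculation follows directly.

1. Subtract background and divide each trace by its starting value. This removes k and leaves N(t) = F(t)/F(0) = B(t) × S(t).
2. Without toxin, S(t) equals one, so the vehicle trace supplies B(t). The stimulation is therefore R(t) = N(toxin)/N(vehicle).
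3. Dynasore may alter basal uptake, so its group needs its own denominator. Calculate Rd(t) = N(toxin plus dynasore)/N(dynasore).
4. A ratio of one means no stimulation. Integrate R(t) − 1 and Rd(t) − 1 over the same interval to obtain the areas A and Ad.
5. Calculate fractional inhibition as I = 1 − Ad/A within each imaging day, then report its mean and uncertainty across days.

If I is close to zero with a narrow interval, the student can accept the ordinary reading: an active dynamin inhibitor did not reduce stimulated membrane uptake in intact cells at this dose. A general claim of dynamin independence would need agreement from unrelated perturbations across doses. The number describes the dye's uptake, so the entry route of aerolysin itself remains a separate question.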